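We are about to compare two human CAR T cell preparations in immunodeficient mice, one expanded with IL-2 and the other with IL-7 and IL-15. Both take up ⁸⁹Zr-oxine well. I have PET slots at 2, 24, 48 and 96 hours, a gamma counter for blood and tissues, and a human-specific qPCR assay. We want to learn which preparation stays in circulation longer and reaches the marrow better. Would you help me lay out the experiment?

Build the experiment around deferoxamine dosing. Whenever a labeled cell dies, its zirconium can enter the blood and lodge in the skeleton, so the more fragile preparation could appear to home better. Dead-cell and free-isotope groups would reveal that error while leaving it in your measurements.

Before any animal work, incubate each preparation in deferoxamine or buffer for 30 minutes and for longer periods. Retention should match, as the drug does not appear to strip living cells. Include detergent-lysed cells to demonstrate release.

Inject 50 mg/kg intramuscularly half an hour ahead of the T cells, then three times a day through the 96-hour scan. Do not delay or stop early, because metal escapes continually and is difficult to retrieve once bone takes it up. Switch legs between injections and put the schedule in your animal protocol. Oral deferoxamine is poorly absorbed, and oral deferiprone is better reserved for ⁶⁸Ga.

For each preparation, also image mice without the drug to estimate how much background it removes. The first scans should look alike. After roughly a day, skeletal signal should decline in treated mice while climbing in untreated ones. Lungs should agree, though other organs may be a little lower with treatment. Add free-⁸⁹Zr groups with and without drug, since some bone uptake will remain.

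Put your blood qPCR on the radioactivity scale using percent injected dose per gram = 100 × cells per gram ÷ cells injected. Divide the area under the radioactivity curve by the area under the qPCR curve and look for a value near one, because correlation cannot establish agreement. Cell division raises qPCR counts without adding label, so watch for expansion. At necropsy, flush the marrow and count it apart from bone. Real homing should persist under treatment.

This regimen is unoptimized and has been checked against qPCR only in blood, so pilot any extension. Reconsider it if renal function is poor or iron depletion affects your T cells. Engulfed debris can retain label, so residual signal does not establish survival.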